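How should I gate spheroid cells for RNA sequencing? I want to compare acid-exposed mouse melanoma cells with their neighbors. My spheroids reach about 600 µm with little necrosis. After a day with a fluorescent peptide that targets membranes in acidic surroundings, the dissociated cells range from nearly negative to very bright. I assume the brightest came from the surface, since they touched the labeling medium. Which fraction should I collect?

The usual approach treats brightness as closeness to the surface, but here it could make you discard the very cells you want. With pH-low insertion peptide (pHLIP), a day of acid-dependent accumulation can outweigh limited penetration, probably because inserted peptide stays in place. Expect a moderately labeled outer 50 µm from adsorption, a trough at roughly 50-100 µm, and a much brighter core. Your brightest cells are probably central.

Confirm that geography first, then sort.

1. Keep using spheroids of about 500 µm or larger with minimal necrosis, which can otherwise interfere with labeling.
2. Label them intact for 24 hours with 2 µM fluorescent pHLIP variant 3. Treat a parallel set with K-pHLIP, which cannot undergo acid-driven insertion.
3. Wash, fix in 4% paraformaldehyde, and prepare 5 µm cryosections through the equator so that you catch the core.
4. Subtract background and plot intensity by depth in 20 µm bins.
5. Identify the acidic compartment where pHLIP increases past the trough and the control does not. If the dyes differ, one reasonable correction is S(d) = P(d) − K(d) × P(rim)/K(rim), where P is probe intensity, K is control intensity, and d is depth.
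6. Label fresh, intact spheroids with both peptides carrying distinguishable dyes. Wash, dissociate, and compensate for spectral overlap.
7. Collect pHLIP-positive, control-negative cells, and use pHLIP-negative cells for comparison. A gate on pHLIP alone would admit rim cells.
8. Look for enriched oxidative phosphorylation and fatty acid metabolism transcripts as indirect support for acid exposure.

Don't skip the sections. Evidence for this pattern is limited to one colorectal cancer line, and it may not extend to melanoma, shorter labeling, or other variants. If the center is faint, vary labeling time to test delivery and spheroid size to test acidification. You would also need a separate calibration to attach a pH value to any fraction.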